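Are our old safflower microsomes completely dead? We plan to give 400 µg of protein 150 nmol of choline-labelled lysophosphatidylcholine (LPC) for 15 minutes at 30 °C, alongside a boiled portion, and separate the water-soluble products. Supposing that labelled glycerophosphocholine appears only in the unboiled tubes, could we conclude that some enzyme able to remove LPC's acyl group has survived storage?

Best answer: Spontaneous breakdown is the obvious objection, but that would show in your boiled portion too.

What catches my eye is the heavy substrate load, since forcing a reaction can divert material into another product. When small antibody fragments are prepared for coupling to liposomes, for example, harsh reduction probably opens an extra bond, so they acquire several lipid anchors instead of one. With safflower membranes, LPC far above the endogenous 14 nmol/mg or so can favour hydrolysis over transacylation to phosphatidylcholine, though nobody knows why. At 375 nmol/mg, that may well happen to you.

It could mislead you only if your conclusion depended on which route ran. Both routes remove the acyl group, and both release glycerophosphocholine. Matching the endogenous pool matters for measuring their shares, which you aren't doing. Run it as planned, and take heat-sensitive glycerophosphocholine release as evidence of surviving activity.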